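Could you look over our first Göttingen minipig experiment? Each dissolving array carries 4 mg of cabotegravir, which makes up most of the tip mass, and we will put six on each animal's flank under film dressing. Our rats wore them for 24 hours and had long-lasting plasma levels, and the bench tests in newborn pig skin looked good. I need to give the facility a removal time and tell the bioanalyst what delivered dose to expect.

The customary plan is to retain the rats' 24 hours and trim the expected dose for poorer insertion, but that can overpredict delivery twentyfold or more. In live minipigs, tips packed with poorly soluble drug can take days to come free, and you discard whatever is still attached.

Book a pilot with removal at 24, 48 and 72 hours, using your final array and film. Failing that, build those arms into the main experiment. The second day can turn negligible delivery into a useful depot, although experience is too narrow to promise that it will suffice.

Put every used array under the microscope, then assay it, the film and a skin wipe. Image insertion if you can. Draw blood just before and soon after removal, daily through week one, then weekly. Adopt the earliest tolerated removal with tips gone, residue no longer falling and exposure continuing.

Calculate absorption from dose-normalized plasma exposure relative to intravenous dosing, since drug missing from the array gives only a maximum. Meanwhile, have your bioanalyst cover delivery from under 1% to about 60%.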